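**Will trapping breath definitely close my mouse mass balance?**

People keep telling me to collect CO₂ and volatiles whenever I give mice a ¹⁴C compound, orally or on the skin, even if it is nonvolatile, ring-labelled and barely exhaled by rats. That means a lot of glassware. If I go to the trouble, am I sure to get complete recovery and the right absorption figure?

No. Traps capture label you would otherwise miss, but they do not guarantee a complete balance. After skin dosing, they could also pick up label from impurities or surface breakdown, and counting that would overstate absorption.

They are still the right default. With at least one compound of the sort you describe, mice breathe out a few percent of the dose as CO₂, roughly five to ten times what rats do. Leave that uncollected and both recovery and summed absorption come out low. For your own compounds, regard the amount as unknown until you have counted it.

Use one glass chamber per mouse and pull its air through a pair of isopropanol traps, then a pair of 1 N NaOH traps, all on wet ice. Start with collections at 4, 8, 12, 24, 48 and 72 hours, and scintillation-count triplicate aliquots.

Set up the glassware for both your oral and your dermal groups, add the trapped label to the balance, and report the total recovery you actually obtain beside the absorption figure.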